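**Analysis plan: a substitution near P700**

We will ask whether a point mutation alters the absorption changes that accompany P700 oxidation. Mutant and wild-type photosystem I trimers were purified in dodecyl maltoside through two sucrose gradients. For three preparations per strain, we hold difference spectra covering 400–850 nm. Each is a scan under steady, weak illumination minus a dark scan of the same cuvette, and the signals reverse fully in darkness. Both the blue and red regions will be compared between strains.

Separately purified photosystems can carry unequal amounts of loose carotenoid. When one preparation's absorption is subtracted from another's, that imbalance mimics a mutation effect at 350–520 nm and calls for another gradient to see what persists. Here, however, each spectrum is light minus dark within one cuvette. Loose carotenoid contributes equally to both scans and cancels before the strains are compared, so further purification is unnecessary.

We will scale each spectrum to its oxidized P700 absorption near 800 nm, average by strain, and report differences that exceed the variation between preparations.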